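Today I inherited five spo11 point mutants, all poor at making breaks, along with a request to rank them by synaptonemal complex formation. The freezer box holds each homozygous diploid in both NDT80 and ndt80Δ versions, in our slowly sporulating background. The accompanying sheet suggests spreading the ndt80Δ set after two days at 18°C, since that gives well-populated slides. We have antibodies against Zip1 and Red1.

Two days without Ndt80 is what catches my eye. Weak Spo11 probably goes on cutting all that time, so one severe allele could end up with synapsis in almost every nucleus while another gains nothing. I would be ranking their responses to extra time.

I will thaw the NDT80 set, find each strain's prophase peak at 18°C by sampling around 30 hours, and match stages by Red1. My score will be the fraction of at least 100 Red1-positive nuclei showing two or more Zip1 lines. Sparse slides just mean more scanning.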